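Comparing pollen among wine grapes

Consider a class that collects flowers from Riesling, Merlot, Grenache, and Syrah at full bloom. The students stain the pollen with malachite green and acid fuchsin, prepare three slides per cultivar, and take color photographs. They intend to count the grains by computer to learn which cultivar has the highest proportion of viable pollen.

Viability is 100 × green-channel count / red-channel count, and each count requires its own minimum particle area. After measuring grains from all four cultivars, set the red minimum low enough to include aborted grains and the green minimum just beneath the smallest viable grain.

A single low minimum can admit the small fuchsin-stained blobs, probably extruded cytoplasm, that accompany viable grains in some cultivars. Being visible only in green, they raise those cultivars' scores on every slide. The size of this error is uncertain, so check each cultivar against manual counts.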